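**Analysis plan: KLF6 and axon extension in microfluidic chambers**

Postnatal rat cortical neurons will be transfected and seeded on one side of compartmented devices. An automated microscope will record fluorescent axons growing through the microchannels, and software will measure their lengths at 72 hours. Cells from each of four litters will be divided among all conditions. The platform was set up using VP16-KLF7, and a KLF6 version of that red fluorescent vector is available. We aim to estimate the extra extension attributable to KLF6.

**Primary comparison.** The estimate will come from untagged, wildtype KLF6 versus EBFP in the same CMV backbone. A separate EGFP plasmid will label axons, at a reporter-to-test ratio of 1:4 and equal total DNA. We will confirm raised KLF6 in green cell bodies by immunostaining and analyze culture means paired by litter.

**Rationale.** The available vector, KLF6-2A-mCherry, is unsuitable for this comparison. Although VP16-KLF7 functions ahead of 2A, KLF6 in that position can lose the bulk of its effect on growth. Better imaging cannot recover extension that never occurred. By contrast, axons carrying only the reporter should shrink the estimate by no more than roughly a tenth.

**Secondary comparison.** Because the size of the loss is uncertain and lacks independent confirmation, additional devices will receive the linked vector, with the same EGFP label. From mean lengths we will compute:

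Retained activity = (linked − control) / (untagged − control).

We will interpret this ratio only if untagged KLF6 clearly exceeds control.

**Decision rules.** Later experiments may use the linked vector only if retained activity is close to one. A null result from that vector alone will not count as evidence that KLF6 is inactive.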